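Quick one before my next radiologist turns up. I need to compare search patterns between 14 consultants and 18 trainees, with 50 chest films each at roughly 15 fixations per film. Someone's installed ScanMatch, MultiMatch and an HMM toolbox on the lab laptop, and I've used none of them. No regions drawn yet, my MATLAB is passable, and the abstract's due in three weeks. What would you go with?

I'd go with MultiMatch. It needs no regions, works with 15 fixations, and takes just fixation positions and durations. It gives five similarity scores: shape, direction, length, position and duration.

1. Export x, y and duration for each reader and film, in common image coordinates. Drop trials with fewer than three fixations, and count those by group, since consultants may finish very quickly.

2. Set the screen size to match yours. Usual simplification thresholds are 10% of the screen diagonal, 45 degrees and 300 ms. Check that a scanpath compared with itself scores 1.

3. Compare every pair of readers on the same film, which gives 496 pairs per film, then average each pair across films.

4. Summarise consultant pairs, trainee pairs and mixed pairs. This shows whether consultants are more alike than trainees, and whether readers resemble their own group more than the other.

5. Test those contrasts by shuffling the group labels of the 32 readers 5,000 times. Pairs share readers, so an ordinary t-test would overstate the evidence. Choose one primary dimension beforehand (I'd take position) or correct for all five.

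Look at normal and abnormal films separately if you have both, because a visible lesion pulls everyone to the same place. Scores often bunch near the top of the scale, so expect small differences.

ScanMatch is better if your question is the order of visits to anatomical zones, but it needs regions or a grid, plus scoring choices. HMMs are better for discovering strategy subtypes, but need aligned films and more learning time, so I'd save them for the paper.

Get one film working from start to finish this week. Also calculate reading time, fixation count and saccade amplitude, which can carry the abstract if MultiMatch shows little. For the session about to start, just keep the display and instructions unchanged, and make sure film identity is saved with the gaze data.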